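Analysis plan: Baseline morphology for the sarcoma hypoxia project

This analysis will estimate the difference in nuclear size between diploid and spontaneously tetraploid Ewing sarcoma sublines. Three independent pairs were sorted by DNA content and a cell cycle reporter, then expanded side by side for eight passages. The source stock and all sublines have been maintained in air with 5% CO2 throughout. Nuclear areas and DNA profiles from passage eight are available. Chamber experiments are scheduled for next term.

The standard analysis normalizes tetraploids to their sorted diploid siblings, which can mislead if the source culture has been through severe hypoxia. Such diploids may develop large nuclei over subsequent passages, pulling the size ratio toward one. These cultures, however, have always been kept in normal oxygen. The sibling diploids are already unexposed and matched for passage, so we will use them as the reference without adding another control arm.

We will confirm each subline's identity from its DNA profile and segment all images with identical settings. Each nuclear area will be converted to log2(area / median area of the paired diploid subline). Histograms will use one set of bins chosen from the pooled values.

The primary outcome will be the ratio of tetraploid to diploid median area. The secondary outcome will be the proportion of tetraploid nuclei above the paired diploid 95th percentile. We will present all three pairs, with the independent sort as the unit of replication. A ratio around 1.6 would be consistent with doubled nuclear volume at unchanged shape.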